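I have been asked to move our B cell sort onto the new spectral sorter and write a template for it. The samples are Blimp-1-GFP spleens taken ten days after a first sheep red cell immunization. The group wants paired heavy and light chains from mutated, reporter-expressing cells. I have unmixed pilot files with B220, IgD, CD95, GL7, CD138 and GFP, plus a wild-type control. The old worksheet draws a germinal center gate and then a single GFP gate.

Before copying that worksheet, I should think about where my targets sit. GL7 apparently declines as these cells become plasma cells, and better unmixing cannot change that. A GL7-positive parent gate would cut away the later mutated cells. Yet if I just delete it, I let in reporter-dim cells that are mostly germline and probably extrafollicular.

So my parent will be B220-positive, IgD-low and CD95-positive, followed by a plot of GL7 versus GFP. I need fresh intensity boundaries on this instrument. Wild-type germinal center cells will define negative, and CD138 will help show where bright begins.

I will draw three collection regions: dim with GL7, bright with GL7, and bright with little or none. Dim cells lacking GL7 go to waste, as does the conventional B220-intermediate, CD138-positive population. I will keep indexing on and add no light zone or dark zone restriction.

The support for discarding those dim cells is thin. I will therefore sequence some from each region, rejected ones included, against follicular B cells. Checking only my keepers could never reveal a missed population.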